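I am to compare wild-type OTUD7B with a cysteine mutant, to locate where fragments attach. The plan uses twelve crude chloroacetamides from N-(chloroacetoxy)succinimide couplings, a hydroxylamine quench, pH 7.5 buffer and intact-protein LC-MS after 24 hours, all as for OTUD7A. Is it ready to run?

I notice a protective additive that never gets removed. Such additives can go on acting during detection, as the vaccine preservative thimerosal does when it reaches an antibody assay and lowers its signal.

Here the quencher sits with both proteins for a day. If the mutant's spectrum weakens, I might mistake an undetectable adduct for a missing attachment site.

Hydroxylamine can deprive OTUD7B of signal despite OTUD7A's tolerance, and the mutant is an unknown. I will check each one's absolute signal with DMSO, hydroxylamine, and quenched and unquenched amine-free blanks. If either is sensitive, both go unquenched, provided that those blanks show little acylation. I will keep reagent-only wells, exclude fragments that add more than once, and repeat the assignment with purified compounds.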